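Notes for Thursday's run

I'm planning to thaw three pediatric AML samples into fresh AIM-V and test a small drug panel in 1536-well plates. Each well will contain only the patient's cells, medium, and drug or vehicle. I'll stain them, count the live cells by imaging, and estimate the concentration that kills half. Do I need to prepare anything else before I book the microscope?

I'd need to think further if these cells were going onto immortalized mesenchymal stroma. There, a thawed sample in fresh serum-free medium can lift the monolayer while stroma-only controls look fine, and I'd distrust potencies from strongly detached wells.

But my wells have no feeder layer, so there is no monolayer to lose and no reason to condition medium to protect one. I'll use fresh AIM-V, check viability in the vehicle wells, normalize the treated counts to them, and fit the curves as usual. I'm booking the microscope.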